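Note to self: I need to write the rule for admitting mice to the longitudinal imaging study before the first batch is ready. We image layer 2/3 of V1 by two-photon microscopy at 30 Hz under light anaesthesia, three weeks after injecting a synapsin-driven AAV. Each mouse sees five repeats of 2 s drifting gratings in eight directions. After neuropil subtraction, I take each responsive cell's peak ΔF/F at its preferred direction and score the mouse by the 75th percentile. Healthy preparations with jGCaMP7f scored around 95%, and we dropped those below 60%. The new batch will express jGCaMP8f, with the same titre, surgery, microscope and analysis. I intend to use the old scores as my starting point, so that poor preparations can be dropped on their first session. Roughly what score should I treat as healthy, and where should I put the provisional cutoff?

With the titre, surgery, microscope and analysis unchanged, I have little reason to expect a shift from expression time, optics or neuropil subtraction. The indicator is the real change. Because jGCaMP8f responds more strongly to a single spike than jGCaMP7f does, good preparations should be at least as useful. Whether they score as highly depends on what my score measures.

A 2 s grating evokes a train of spikes, and peak fluorescence reflects how much their signals pile up. The signal from jGCaMP7f lingers for a few hundred milliseconds, whereas that from jGCaMP8f decays roughly three or four times faster. During sustained firing, the level reached scales approximately with the response per spike multiplied by the decay time. If the former rises by half, or even doubles, while the latter falls to between a third and a quarter, I get something like 40 to 65 percent of the old amplitude. Tight bursts would narrow the gap.

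Sampling at 30 Hz should catch most transients, although it will clip some peaks, and any averaging across my five repeats will flatten brief events that occur at different moments. There is also the question of which cells qualify as responsive. Better detection of single spikes may admit weakly firing neurons that previously failed the test, pulling the 75th percentile down even in an excellent mouse. Both effects push me towards the lower end of my estimate.

A healthy animal could therefore score well below 60%. Carrying that cutoff over might remove most of the batch, leave me with unusually active preparations, and send me looking for a surgical fault that does not exist.

I will treat about 45% ΔF/F as healthy and set the provisional cutoff at 25%, slightly below the proportional equivalent of my old rule. I am fairly sure of the direction, but the healthy centre could lie anywhere from 30 to 65%. Since exclusion is irreversible, I will keep low scorers until the first batch has shown me its distribution, then fix the threshold.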